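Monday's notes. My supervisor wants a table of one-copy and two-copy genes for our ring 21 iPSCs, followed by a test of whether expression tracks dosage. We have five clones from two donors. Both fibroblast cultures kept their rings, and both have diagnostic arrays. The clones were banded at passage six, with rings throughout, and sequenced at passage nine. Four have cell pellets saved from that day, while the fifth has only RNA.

Copying the diagnostic breakpoints would be quick, but I can't justify it. Sister chromatid exchange can tangle or fuse rings, which then break. Banding barely resolves their contents and sees only dividing cells, while my RNA came from everything in the well. I could be wrong by a whole copy over most of the chromosome.

1. I'll extract DNA from the four passage-nine pellets. This matters most, because each clone needs its own measurement from the sequenced harvest. Next time I'll collect both earlier, though changes can appear by passage five.
2. I'll order copy-number arrays with SNP probes and lay each profile beside its donor's.
3. For each segment, I'll convert the log2 ratio L using C = 2 × 2^L, with known regions to calibrate scatter and compression. A simple one-copy loss affects a cell fraction of about f = 2 − C.
4. Genes get a one-copy or two-copy label only if their segment fits within noise. I'll keep intermediate values continuous and list gains apart.
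5. I'll inspect heterozygosity. Two copies of 21 that are homozygous throughout would indicate ring loss and duplication of the normal homologue, which restores the deleted genes. I'll also scan the other chromosomes, especially for trisomy 12 or 17.
6. I'll reread the metaphase counts for marker chromosomes. They suggest fragmentation, although finding none doesn't rule it out. The matched array settles any disagreement about bulk dosage.

The fifth clone stays provisional, whatever its siblings show. I can look for stretches of low expression with allelic imbalance at donor-heterozygous SNPs, expecting a ring allele fraction of (1 − f)/(2 − f). That fallback is unvalidated, so I'll check it against my four arrayed clones. I'll still leave the fifth out of the dosage test, because labels inferred from expression would make the test circular.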